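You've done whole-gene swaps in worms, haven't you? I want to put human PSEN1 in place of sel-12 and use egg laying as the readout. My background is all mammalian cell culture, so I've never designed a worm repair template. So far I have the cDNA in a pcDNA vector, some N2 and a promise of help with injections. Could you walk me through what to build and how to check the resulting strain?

I'm an AI, so I haven't done any at the bench, but yours is a good prospect because human PSEN1 is known to rescue sel-12 egg laying.

Use CRISPR to replace sel-12 from start to stop codon, keeping its promoter and, initially, its 3′ UTR. Your cDNA may work, but I'd order a worm codon-optimized version with three synthetic introns for better expression. Leave it untagged. Choose a guide near each end, and make the donor by PCR with 35 to 50 bp homology arms, ensuring neither guide can recut it.

Inject N2 with Cas9 ribonucleoproteins, about 25 ng/µl donor and a rol-6 marker plasmid. Melting and cooling the donor beforehand improves insertion. Single about 100 F1s from the plates with most rollers, let them lay, then screen by junction PCR. If none is positive, switch to a hygromycin-selectable plasmid donor with 500 to 700 bp arms.

Isolate two independent homozygous lines, sequence across the insert and both junctions, confirm sel-12 is gone and outcross twice, remembering that it is X-linked.

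Compare about 20 staged adults per strain with N2 and a sel-12 null from the Caenorhabditis Genetics Center, counting eggs laid and retained on three separate days. Score on the first day of adulthood, before mutants die from internal hatching.

If rescue is weak or absent, check transcription by RT-PCR, but even a transcribed swap with the native UTR can behave like a null, possibly from too little protein. If PSEN1 rescues from a multicopy extrachromosomal array, try rebuilding as sel-12 promoter, GFP::T2A, PSEN1 and unc-54 3′ UTR, leaving a neomycin resistance and pharyngeal GFP cassette downstream. That layout may not suit every gene, so retest egg laying.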